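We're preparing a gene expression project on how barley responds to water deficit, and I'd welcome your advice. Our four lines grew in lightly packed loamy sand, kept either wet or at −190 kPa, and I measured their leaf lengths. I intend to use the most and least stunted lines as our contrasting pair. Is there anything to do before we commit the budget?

Choosing now could leave you attributing responses to water deficit when hard soil caused them. Your soil may reach about 1 MPa on drying, and 0.75 MPa stunts amply watered wheat. Barley needs its own check.

First, measure wet and dry resistance with a small cone penetrometer. If it rises substantially, grow all four lines in sand columns standing in nutrient solution, loading half with 17 kg on a 14 cm disc. Compare stressed-to-control leaf length ratios with those from your pots. If they match, your pair may mainly differ in sensitivity to root impedance.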